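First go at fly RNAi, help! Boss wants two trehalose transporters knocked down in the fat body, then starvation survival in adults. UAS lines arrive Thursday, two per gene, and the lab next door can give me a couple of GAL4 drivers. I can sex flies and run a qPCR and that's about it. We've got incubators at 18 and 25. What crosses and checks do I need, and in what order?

Cross virgin driver females to males from each of the four UAS lines at 25°C, confirm knockdown, then starve the offspring. Start expanding the drivers now, and ask for Lpp-GAL4 or r4-GAL4, plus the control stock matching your RNAi library.

When the lines arrive, keep backups at 18°C and check for mites and balancers. Collect virgins within eight hours of clearing vials at 25°C, or 16 hours at 18°C. Use about eight virgins and four males per vial, flipping every two to three days. Alongside, cross the driver to the library control and each UAS line to the driver's background, usually w1118. Offspring emerge in about ten days, and you want those without balancer markers.

At five days old, run qPCR for both transporters on three pools of ten gutted abdomens, removing gonads too, since other tissues mask knockdown. Use RpL32 as reference and primers outside the hairpin, hoping for at least 60 to 70% reduction.

Starve five vials of 20 flies per genotype and sex on 1% agar, at least two days after any CO2. Count deaths three times daily, compare by log-rank, and repeat with fresh crosses. Trust an effect when both lines differ from both controls.

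If knockdown kills larvae or changes adult size, raise them at 18°C and shift adults to 25°C. For properly adult-only knockdown, add tub-GAL80ts and borrow 29°C space.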